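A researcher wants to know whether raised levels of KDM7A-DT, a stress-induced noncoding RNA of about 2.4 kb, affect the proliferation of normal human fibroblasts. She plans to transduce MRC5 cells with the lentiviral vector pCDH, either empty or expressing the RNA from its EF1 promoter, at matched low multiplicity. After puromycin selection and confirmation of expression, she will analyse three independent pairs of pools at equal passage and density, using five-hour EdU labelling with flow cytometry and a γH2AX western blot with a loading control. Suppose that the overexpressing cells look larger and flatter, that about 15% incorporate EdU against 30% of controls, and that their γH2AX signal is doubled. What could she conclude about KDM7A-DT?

Let's start with how much RNA we are adding. At low multiplicity, most selected cells carry one provirus, and EF1 might give roughly hundreds to a few thousand transcripts against a few hundred thousand cellular mRNAs. That could be a large rise for this RNA, but it is around one percent of the message pool or less, and 2.4 kb is an ordinary length. We are unlikely to exhaust transcription, processing or export.

Could any long RNA cause this by forming double strands? We would need enough extended duplex to activate PKR or MDA5. A single sense transcript generally forms only short, interrupted helices, and fibroblasts routinely tolerate lentiviral transcripts of this size. Without a long inverted repeat or an abundant antisense partner, that is an unlikely explanation for halved labelling.

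Next we can check whether the cells are simply running out of divisions. MRC5 cells have a finite lifespan, and recovering from 10–30% transduction costs roughly two or three doublings. Both arms pay that cost. Even a twofold titre mismatch would add only one doubling, which is small against a lifespan of forty or so, particularly with controls still cycling well.

The five-hour pulse is short against a cycle of a day or more, so labelling will not saturate, and 15% against 30% reflects a substantially smaller replicating fraction. Since S-phase cells contribute background γH2AX, having fewer should if anything lower that signal, yet we see it double.

She can therefore conclude that raising KDM7A-DT reduces MRC5 proliferation and increases DNA damage signalling, with a morphology suggestive of senescence. Calling it senescence would need evidence of durable arrest and markers such as p21 and SA-β-galactosidase. Whether the endogenous RNA does the same during stress is a separate question for knockdown.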